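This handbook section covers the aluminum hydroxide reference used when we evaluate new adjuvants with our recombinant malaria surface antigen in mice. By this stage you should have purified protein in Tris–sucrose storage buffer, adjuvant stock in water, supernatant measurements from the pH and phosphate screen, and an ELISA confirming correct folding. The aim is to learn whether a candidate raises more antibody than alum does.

1. Bring the finished mixture to 140 mM NaCl, with 5 mM Tris and 2% sucrose at pH 8. Storage buffer alone can give superb adsorption but a weak response, making candidates look better than they are.
2. Count the adjuvant's volume, because its water dilutes everything. Each final milliliter needs 28 µL of 5 M NaCl.
3. Repeat the supernatant assay and folding ELISA, because salt can release or precipitate some proteins. Accept 70–80% binding, but investigate if most protein is free.
4. Mix and hold every batch for the same times, and record settling, since salt encourages the particles to clump.
5. Select the reference by antibody response at 0.1, 1 and 10 µg of antigen with equal aluminum, because binding cannot rank potency. Add a low-salt arm when possible, as the benefit of salt has not been established across antigens. A lone alum arm should contain salt.
6. Run an antigen-only group and bleed after every immunization. The former verifies the reference, and the latter catches differences that emerge with boosting.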